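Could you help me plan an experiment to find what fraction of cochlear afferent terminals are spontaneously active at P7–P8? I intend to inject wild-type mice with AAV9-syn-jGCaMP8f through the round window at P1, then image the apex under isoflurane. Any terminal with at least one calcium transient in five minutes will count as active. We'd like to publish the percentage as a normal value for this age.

Your indicator arrives by virus, and that affects which terminals look silent. This protocol gives around a tenth as many detected transients as transgenic GCaMP6, a loose figure because the mouse lines also differ. Faint expression may bury small events, though nobody has confirmed that. Since one detection decides whether a terminal counts as active, your percentage could come out much too low.

Keep the virus for detecting near-total silencing against identically injected controls. For your normal value, breed Snap25-GCaMP6s pups and report the fraction of terminals with detectable activity in five minutes.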